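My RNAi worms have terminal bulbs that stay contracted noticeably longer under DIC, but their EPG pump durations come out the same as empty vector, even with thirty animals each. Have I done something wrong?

Probably not. EPG duration usually runs from E to the large R spike, which marks corpus repolarisation, so it can miss a prolonged terminal bulb contraction. Confirm that the software marks the right spikes, then measure to the bulb's small, later spike, r (or R2), by hand and blind. If r is unclear, record it as missing, never substitute R, and report each group's scorable fraction. This doesn't reveal a difference in every setup, so check against video.

Also check that conditions match, since serotonin in the EPG buffer shortens pumps and could mask a difference seen on food. Alternatively, slow calcium removal or slow myofilament release could keep the bulb contracted after a normal action potential, so the mismatch may be your phenotype.

The best test is simultaneous EPG and video at 100 frames per second or more, scored blind. Late r suggests prolonged bulb excitation, while normal r with delayed relaxation points downstream. Failing that, film separately under identical conditions.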